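A chromatin biologist would naturally assume that more of the histone H3.3 means faster nucleosome replacement, since the two usually go together. I've been reading that at some boundaries of silenced fly chromatin, it peaks where replacement slows. Possibly the nucleosomes that linger there favour this variant.

My other reading concerned fly cells drinking fluorescent dextran. Latrunculin A hinders its entry, but hinders its exit too, so after long labelling the cells look unaffected. Both readouts are stocks being mistaken for flows.

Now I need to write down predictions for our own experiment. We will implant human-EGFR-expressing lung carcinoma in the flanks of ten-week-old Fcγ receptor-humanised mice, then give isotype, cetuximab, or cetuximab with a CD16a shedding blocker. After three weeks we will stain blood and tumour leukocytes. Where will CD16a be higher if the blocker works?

I too have a stock, and several flows set its size. Stopping one need not raise it if the others move. Cleavage is my counterpart to dextran entry, the flow I care about, while synthesis and internalisation could mask it. The histone warns me that a proxy can hold in one place and invert in another.

Neither tells me which place. In this model it is the tumour, where NK cells and macrophages can be dimmer under effective combination treatment, probably because shedding isn't their only control. I could mistake that for an inactive drug.

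My prediction therefore rests on blood NK cells: CD16a down with cetuximab, and preserved when the blocker is added. Blood monocytes have no loss to rescue. I'll gate live CD45⁺CD3⁻NK1.1⁺ singlets, set positivity with a fluorescence-minus-one control, and confirm the cetuximab loss before testing for protection.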